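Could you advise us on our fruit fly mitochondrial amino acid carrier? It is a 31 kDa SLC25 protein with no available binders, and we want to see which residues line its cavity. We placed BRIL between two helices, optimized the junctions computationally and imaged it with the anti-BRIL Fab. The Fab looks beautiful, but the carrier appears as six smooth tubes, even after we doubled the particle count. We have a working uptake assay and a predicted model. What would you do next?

Maps like yours arise when alignment locks onto the Fab while the BRIL junctions bend, so the carrier is averaged over many positions. More particles seldom cure this. I would change the attachment by borrowing the nanobody epitope between helices 4 and 5 of uncoupling protein 1.

1. Confirm that your matching loop has a similar length, varies among orthologs and tolerates mutation. If function depends on it, stay with BRIL.

2. Starting from the unfused carrier, substitute the donor's whole segment of roughly 20 residues. Splice where the superposed backbones match, keeping the register and adding no linkers.

3. Recreate the surrounding residues that brace the loop or contact the nanobody.

4. Transfer TC-Nb4's Fab-contacting framework residues into that nanobody, sparing its antigen contacts, so that it binds the universal Fab, NabFab.

5. Add NabFab and the anti-Fab elbow nanobody, and freeze once all four components coelute. Try undecyl maltoside for purification.

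This approach rests on one carrier, so test expression and uptake, and inspect your helices in a pilot. Use your coarse map to check the overall conformation, and do not treat the grafted loop as native.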